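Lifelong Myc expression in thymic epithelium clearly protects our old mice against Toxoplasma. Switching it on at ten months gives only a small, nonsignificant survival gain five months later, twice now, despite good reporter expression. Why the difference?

Most likely, lifelong expression preserves a good T cell pool, whereas late induction has to rebuild one and does so in only some mice. I'd consider these explanations, in order:

1. Only some thymi have regrown. For unknown reasons, perhaps only a third respond despite equally good reporter expression, so pooling dilutes the benefit. If your counts confirm this, induce at least three times the number needed and classify by ultrasound before challenge, since Toxoplasma shrinks the thymus within days. Compare enlarged mice with unenlarged transgenics and inducer-treated littermates. Regrowth isn't randomized, so check baseline health and report the pooled result too.

2. The thymus has regrown, but the periphery hasn't caught up. Regrowth takes weeks, new thymocytes need about another month, and emigrants then enter a periphery full of long-lived aged cells. You'd see a large thymus with only a modest rise in naive T cells. Wait eight or nine months, or induce at six, keeping challenge age matched across groups. Aged lymph nodes may also support new cells poorly, in which case earlier induction should work better than waiting.

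3. Myc activity is too low. If cellularity is uniformly low, measure Myc and its targets in sorted epithelium, particularly cortical cells. Low expression calls for stronger or sustained induction, while good expression without growth argues for piloting an earlier start. If the two models use different drivers or alleles, Myc dose alone could explain the gap.

4. The benefit is real but too small for your cohorts. Two small gains are compatible with that, and detecting 30% versus 50% survival takes about 100 mice per group. Analyze both runs together, stratified by experiment, and compare the hazard ratio and its interval with the lifelong result.

The quickest way to separate these is to take about fifteen late-induced mice and five or six each from the lifelong and control groups, uninfected, at fifteen months. Lifelong mice may need earlier sampling with their own controls, since thymic overgrowth can kill them by a year. Scan first to calibrate an ultrasound cutoff, then count thymocytes and absolute naive CD4 and CD8 cells in spleen and nodes, since percentages mislead when memory cells expand. I'd do that before another survival study.

If both thymus and naive counts are restored, compare parasite burden and antigen-specific interferon gamma responses on a fixed day before deaths begin. Should those still lag, transferring equal numbers of naive cells from each model into matched T cell-deficient hosts will help separate poor cell quality from an aged environment.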